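**Handbook: selective losses**

Imaging a dome of culture gel is meant to count the organoids, or miniature tissues, grown from the cells placed in it. Cells from the adrenal tumour pheochromocytoma, however, migrate and form organoids outside the dome. A productive well can therefore be scored as empty.

Rinsing is meant to clear salt from soil minerals separated in a dense liquid. It also carries off carbon, probably by dispersing particles and dissolving organic matter, and some soils lose more than others. In both methods, the part ignored holds a distinctive share of the target.

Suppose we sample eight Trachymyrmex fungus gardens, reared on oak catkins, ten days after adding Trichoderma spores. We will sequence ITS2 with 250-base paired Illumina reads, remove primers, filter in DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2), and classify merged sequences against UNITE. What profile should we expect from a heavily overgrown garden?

Rejected reads, like the well floor and the rinse water, go unmeasured, and whatever collects there is undercounted. Trichoderma forward reads can lose quality abruptly near base 125, then fail filtering or merging. Expect the mould to risk appearing rare or absent even where it dominates, with other fungi inflated.

A soil rinse can be skipped, but faulty bases obstruct merging even if the filter is relaxed. Recover the genus by removing the bad tails first.

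1. After removing primers and read-through, inspect each sample's quality in both directions.
2. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on all samples, keeping complete pairs.
3. Filter with the planned settings and minLen=50, then learn errors, denoise and merge.
4. Compare retention and genus counts with and without window trimming, and check them against visible growth.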